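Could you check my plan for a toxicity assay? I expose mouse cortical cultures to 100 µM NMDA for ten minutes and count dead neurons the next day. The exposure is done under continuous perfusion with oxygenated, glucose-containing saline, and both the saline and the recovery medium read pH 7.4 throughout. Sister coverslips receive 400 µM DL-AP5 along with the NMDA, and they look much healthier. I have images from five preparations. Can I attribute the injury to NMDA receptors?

Yes, if the counts bear out your impression, the ordinary interpretation holds.

The choice of antagonist would need more thought at about pH 6.6–7.2. There, both NMDA and the L-isomer in DL-AP5 potentiate the acid-sensing channel ASIC1a, which cortical neurons express, so you would want pure D-AP5 and an ASIC control. Your cultures stay at pH 7.4, where that direct effect is negligible. Keep your DL-AP5 and finish the assay as follows.

1. Include sham-treated and antagonist-only coverslips, so that you know the background death and any effect of the drug alone.
2. Code the images, and count dead and total neurons without knowing the treatment.
3. Average the dead fraction for each condition within each preparation, since the preparations are your independent replicates.
4. Calculate fractional protection as (death with NMDA − death with NMDA and AP5)/(death with NMDA − sham death), and report its mean and confidence interval.

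A value near one supports the conclusion that the added injury required NMDA receptor activation.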